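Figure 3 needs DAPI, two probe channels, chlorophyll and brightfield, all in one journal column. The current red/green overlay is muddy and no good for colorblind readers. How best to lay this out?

I'd use a grid two panels wide and three high, with the five channels in grayscale and one color merge. Put the two probes side by side on top, DAPI and chlorophyll in the middle, and brightfield and the merge at the bottom. In a typical 85 mm column, that gives panels about 42 mm wide. If height is tight, three across by two down works at about 27 mm each, provided you crop closely.

Merge only the two probes, in green and magenta, which colorblind readers can distinguish and which overlap as white. Leave out chlorophyll and brightfield, since they cover much of the cell and muddy everything else. For context, add thin cell or nuclear outlines. If position relative to the chloroplast is the point, outline that instead.

Use the same crop throughout, label each panel directly in roughly 8 point type, and add one scale bar. Keep contrast adjustments linear and identical for each channel across any conditions being compared. Small spots may need an enlarged inset.

Export the panels from Fiji and assemble them in Inkscape or Illustrator at final size, with images at 300 dpi or more. Check the merge with Fiji's Simulate Color Blindness command, then print it at actual size. If faint spots vanish, invert the grayscale fluorescence panels to black on white.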